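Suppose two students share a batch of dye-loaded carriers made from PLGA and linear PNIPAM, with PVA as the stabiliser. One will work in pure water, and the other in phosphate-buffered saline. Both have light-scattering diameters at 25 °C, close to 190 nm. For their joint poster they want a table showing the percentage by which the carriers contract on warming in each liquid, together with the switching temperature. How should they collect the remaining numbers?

Send each sample from 25 to 60 °C in one jump, at about 10 °C/min or faster, and record how fast the liquid really warms. Match the concentrations, collect five readings at each end, and start the hot ones after roughly half a minute. The contraction is 100×(1 − hot diameter/cold diameter).

Why not creep upwards and get everything from one curve? Without crosslinks, these carriers have no single hot size. A gentle passage through the transition leaves them larger, sometimes hardly changed, and time spent hot in water does not remove the difference. Degree-by-degree heating between 30 and 36 °C belongs in another run, whose purpose is finding the switching temperature.

The student using buffer must also watch the clock. Salt can keep hot PNIPAM clumping for hours, even to micrometre sizes, so she should read promptly. How strongly PVA-stabilised blends do this is not established. She can check by comparing her drift with her partner's and seeing whether cooling restores the starting distribution.

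Every table entry then needs its heating rate, medium, time since heating and distribution weighting.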